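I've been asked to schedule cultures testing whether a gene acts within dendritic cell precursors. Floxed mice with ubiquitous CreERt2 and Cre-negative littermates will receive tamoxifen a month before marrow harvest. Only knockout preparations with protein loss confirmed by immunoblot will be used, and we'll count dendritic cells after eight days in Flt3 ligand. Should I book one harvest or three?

Incomplete deletion is the obvious worry, but the immunoblots cover it. What remains is a month of unequal conditions before an equal test, and physiology can stay shifted after its trigger has gone. Warm-reared worms mostly lack large gonad-core stress granules after a standard heat shock, possibly through acclimation.

My precursors will be reared in mutant or normal mice, so three harvests might just repeat an environmental effect that I'd mislabel intrinsic. Osteoclast cultures show the risk: global deletion can raise their yield when deletion in the dish does nothing detectable. Carry-over may explain everything there, and needs checking here.

I'll book three harvests from undosed mice, allowing 72 hours in vehicle or 300 nM 4-hydroxytamoxifen before differentiation, once a pilot confirms deletion and survival. Any intrinsic claim will rest on that paired difference, less the difference in Cre-negative cells.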